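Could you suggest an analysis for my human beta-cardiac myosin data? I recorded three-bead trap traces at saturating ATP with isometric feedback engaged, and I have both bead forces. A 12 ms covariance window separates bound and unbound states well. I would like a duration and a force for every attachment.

With feedback running, covariance can briefly reach its unbound level while myosin still holds on, so even peak-to-peak detection can cut attachments short. Detect candidates, then inspect every gap. Merge across it only if it lasts under 24 ms, twice your window, and the steered motor bead's force fails to regain the baseline of nearby long unbound stretches. Brevity alone could mean real rebinding. Only afterward should you discard events under 24 ms and measure durations and forces. Look over merges near zero force, where the force test cannot decide.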